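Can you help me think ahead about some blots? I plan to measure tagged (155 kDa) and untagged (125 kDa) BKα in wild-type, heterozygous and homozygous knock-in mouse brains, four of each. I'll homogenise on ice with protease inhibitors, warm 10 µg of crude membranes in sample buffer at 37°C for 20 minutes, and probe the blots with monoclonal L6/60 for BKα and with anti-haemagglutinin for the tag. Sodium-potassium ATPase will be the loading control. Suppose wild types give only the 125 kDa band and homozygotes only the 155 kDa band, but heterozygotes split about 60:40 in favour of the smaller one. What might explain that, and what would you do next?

I need to explain a tagged signal about a third below the untagged one. At the source, the insertion could modestly reduce transcript levels, folding or stability. During fractionation, tagged protein could be preferentially discarded, although mixed tetramers should make the two forms travel together. Warming at 37°C limits aggregation, but the larger band may transfer less completely, which the ATPase control cannot correct. Either lower abundance or poorer transfer could plausibly cost a third.

Could something be adding to the lower band? An unrelated protein recognised by L6/60 would also appear at 125 kDa in homozygotes, as should channel that had lost its tag. Their clean lanes dismiss both.

I would read this as both alleles being expressed, with probably a little less tagged protein, though transfer could account for the gap. Next I would run a dilution series to confirm linearity, check the gel after transfer, vary the transfer time and probe the discarded fractions. I would also compare wild-type and homozygous membranes by L6/60 dot blot, which avoids size-dependent transfer. Homozygotes at roughly two-thirds of wild type would support a real reduction, while equal signals would favour transfer bias. Anti-haemagglutinin confirms the upper band's identity but cannot measure the ratio.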